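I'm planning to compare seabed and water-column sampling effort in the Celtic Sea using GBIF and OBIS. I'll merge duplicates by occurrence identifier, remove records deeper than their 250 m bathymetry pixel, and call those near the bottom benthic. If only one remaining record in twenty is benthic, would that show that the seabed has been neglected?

Double counting between the portals would be most people's concern, but your merge addresses that.

Look instead at whether cleaning treats your two groups equally. When one group lies along a rejection threshold, ordinary measurement error can thin it while sparing the other.

Here that group is the bottom samples, which probably fail through slight errors in coordinates, depth or bathymetry. Your benthic share could be too low, and the apparent neglect partly your own making.

Pixel filtering can take about half of the records with a depth, chiefly on the shelf, and leave about the 5% benthic share you describe. Not every lab finds this, so test a random sample first. Flag records that exceed the seafloor depth by more than their reported accuracy, and withhold them from the habitat split without deleting them. See where known bottom dwellers land, since many among the flags would undermine your conclusion. Separately, exclude records reported below 500 m but positioned inside that contour, which may be only 0.3%, and publish both rates.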